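Dear student,

An imprint in the skin and a set of unswollen needles are sometimes all that a microneedle experiment yields. Held by a loose weight under a liquid drug reservoir, the array lifts out, and the drug appears unable to penetrate. Whenever liquid unseats a poorly secured object, the failure of its mounting can masquerade as a finding.

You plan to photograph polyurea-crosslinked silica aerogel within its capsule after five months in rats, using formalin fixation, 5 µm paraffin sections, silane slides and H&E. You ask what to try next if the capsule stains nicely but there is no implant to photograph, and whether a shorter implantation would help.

Your capsule would be the imprint, and the aerogel the array that lifted. Shortening the experiment would spend more animals on the assumption that the implant had dissolved, when it may have left in the staining dish. You cannot clamp it as one would the needles, so change what it sticks to.

This aerogel survives processing and cutting, but readily detaches early in staining from silane, and from poly-L-lysine and Superfrost too. Recut the same blocks onto egg albumin-coated glass, or better still, begin with it. Albumin retains the material through H&E and coverslipping, although the evidence is slim. Examine one section before dewaxing and after coverslipping, and stain the rest once you have seen the implant both times.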